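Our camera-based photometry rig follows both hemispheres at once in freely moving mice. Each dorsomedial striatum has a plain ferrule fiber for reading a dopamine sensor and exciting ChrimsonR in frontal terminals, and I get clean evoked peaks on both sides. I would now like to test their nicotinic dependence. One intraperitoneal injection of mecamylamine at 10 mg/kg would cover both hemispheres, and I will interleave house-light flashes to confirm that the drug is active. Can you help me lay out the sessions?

Your house-light control is what catches my attention, because it can succeed while the main test gives a false negative. That injection can cut visual dopamine responses by more than half and barely touch those driven optogenetically from cortical terminals. You would seem to have proof of nicotinic independence, although drug applied at the fiber can remove over half of the optogenetic response. Reading two sites with a camera does not alter this.

Build the sessions around local delivery.

1. Add infusion access at the recorded sites, or prepare new mice with optofluid cannulas, which house a fiber and a drug line together. This matters most, since side effects limit larger injections and weaker light may not help.
2. Fill a 10 µL gas-tight syringe with freshly made, filtered mecamylamine (2 µg/µL in sterile saline). Connect the pump to one hemisphere, leaving enough slack for movement.
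3. Evoke a response twice a minute for about 7.5 minutes. Try 625 nm light at 5.5 mW in 10 ms pulses, using singles and 20 Hz bursts of three and ten.
4. Run the pump at 0.06 µL/min for about 10 minutes to deliver 1.2 µg, then rerun the stimuli.
5. Infuse saline identically at that site on a separate day, balancing the order across mice. The uninfused hemisphere cannot control for fluid delivery.
6. Extract the maximum in the two seconds after stimulation. For z-scores, apply one mean and standard deviation to each site's two recordings combined.
7. For each burst length, compare 100 × post-infusion peak / baseline peak between each mouse's drug and saline days.

Anticipate partial suppression, and regard these amounts as a first attempt because they have not been widely tested. At about 10 mM, the drug might act on NMDA receptors too. Repeating the infusion with an acetylcholine sensor will show whether cortex still recruits the interneurons.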